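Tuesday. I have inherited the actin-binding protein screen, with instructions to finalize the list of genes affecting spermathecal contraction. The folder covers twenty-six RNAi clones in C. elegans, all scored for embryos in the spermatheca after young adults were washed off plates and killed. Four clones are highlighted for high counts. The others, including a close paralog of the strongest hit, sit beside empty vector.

What were these worms doing before they died? They were crawling, which might squeeze embryos through a feeble spermatheca. That explanation is unproven, but normal counts can coexist with mostly failed transits under immobilization, so I can't reject anything yet.

I'll advance the four and film the other twenty-two, paralog first. I need live young adults held on bead pads, with first ovulations recorded until exit or for 30 minutes. Unfinished means failed, and matching controls must almost always finish. A gene leaves my list only when its count and movies both look normal.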